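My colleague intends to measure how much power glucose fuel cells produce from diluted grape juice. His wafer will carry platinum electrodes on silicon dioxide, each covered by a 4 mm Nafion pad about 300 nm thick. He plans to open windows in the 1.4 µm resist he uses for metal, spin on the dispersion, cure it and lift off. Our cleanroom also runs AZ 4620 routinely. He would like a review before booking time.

The detail that stands out is that a resist chosen for evaporated metal will be receiving a liquid dispersion. A height of 1.4 µm comfortably exceeds the dry film, but that comparison leaves out coating and drying. Spin-cast Nafion is helped to pattern and lift off properly by far thicker resist, around 15–20 µm, even though such deep openings look likely to trap liquid. It may be that the wells keep the drying pads apart, or just that more resist stands up better to 2-propanol.

I would leave his metal step alone and revise the membrane step as follows, with the first change mattering most.

1. Form the 4 mm windows in 15–20 µm of AZ 4620.
2. Start with Nafion diluted to 0.83% in 2-propanol, spun at 750–1000 rpm for 3–10 seconds.
3. Cure for 20 minutes at 120 °C, and check under the microscope that the resist pattern has survived.
4. Lift off, and look for complete, attached pads separated by clean gaps.
5. Measure a pad. These conditions give roughly 60–420 nm, so he needs to confirm that he is near his target.

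If pads tear or detach, he should examine a coated, unstripped piece for Nafion bridging the walls. If it is there, depositing less is the first thing to try, although it may not help.

Is the thicker resist sure to work? No. The support for it is anecdotal, which is why he should inspect the pads before trusting any power readings. Were it expensive to adopt, I would first compare about 2, 7 and 15–20 µm on test pieces and count the torn, missing and bridged pads. Here the process is already available, and 4 mm windows make little demand on resolution. He should book the time and use the thick AZ 4620.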